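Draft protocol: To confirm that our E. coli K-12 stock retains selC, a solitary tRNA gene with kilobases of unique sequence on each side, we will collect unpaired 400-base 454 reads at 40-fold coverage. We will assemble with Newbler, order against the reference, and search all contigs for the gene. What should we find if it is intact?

Comments: Thin sampling is the obvious concern, but 40-fold coverage is ample.

Judging presence after a sequence-dependent recovery step can mislead, as when PCR mapping misses one end of a real transposon insertion, probably because of local sequence. Assembly has its own blind spot, which requires repeats longer than a read. Your draft will probably hold only about 46 of 86 tRNA genes, since contig-breaking arrays tend to vanish whole, as do most rRNA-operon tRNAs, whatever the depth.

Those losses cannot change your answer, because selC stands alone in unique sequence. Expect one complete copy.

1. Assemble and search as written.
2. Report the gene present if it lies intact between its usual neighbours.
3. Investigate its absence as a possible real deletion.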